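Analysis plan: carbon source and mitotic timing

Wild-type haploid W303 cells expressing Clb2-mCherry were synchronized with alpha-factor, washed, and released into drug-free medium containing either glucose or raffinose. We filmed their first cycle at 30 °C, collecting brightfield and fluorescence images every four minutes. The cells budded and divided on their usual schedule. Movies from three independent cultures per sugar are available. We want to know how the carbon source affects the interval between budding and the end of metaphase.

The onset of Clb2 degradation will serve as our marker for the end of metaphase.

That event needs cautious interpretation when yeast are recovering from hours in a microtubule poison. Kinetochores then reattach slowly, and APC/C often switches on while the checkpoint is still signalling. Our cells went from a G1 block into drug-free medium and assembled their spindles undisturbed. The ordinary reading of Clb2 decline as normal progression towards anaphase therefore holds, and the existing movies are sufficient.

1. We will segment and track each cell from G1, treating mother and bud as one object until division. Cells that leave the field or drift out of focus will be excluded and counted.
2. We will record bud emergence as the first brightfield frame with a visible bud. Measuring from this point keeps differences in recovery from pheromone out of the interval.
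3. In every frame, we will subtract background and average the mCherry signal over mother and bud.
4. We will smooth all traces with the same three-frame window and mark the start of the sustained decline. Someone unaware of the growth condition will check a random selection against the images.
5. We will subtract budding time from degradation onset for each cell. Any cell with no decline by the last frame will be retained as a censored observation, and any incomplete declines will be listed separately.
6. We will plot the distributions, calculate a median for each culture, and report the difference between sugars with a confidence interval, using cultures as the replicates.

A longer interval in one sugar will be reported as a longer time from budding to the end of metaphase. Because this interval includes DNA replication as well as early mitosis, we will describe it as a whole.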